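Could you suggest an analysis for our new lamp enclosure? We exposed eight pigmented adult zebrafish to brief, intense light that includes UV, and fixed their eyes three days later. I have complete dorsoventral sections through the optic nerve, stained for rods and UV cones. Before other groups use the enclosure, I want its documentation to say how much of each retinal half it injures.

The usual plan splits sections at the nerve, but the zebrafish nerve sits ventrally. A mostly ventral band of rod damage can therefore be scored as dorsal, even after normalizing for length.

Instead, trace each retina from its ventral to its dorsal margin and divide that arc at half its length. Mark the lesion borders separately for rods and UV cones, judging against unlesioned retina. For your documentation, report each subtype's damaged length on either side of the midpoint as a percentage of the half-arc. Record the nerve only as a reference.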